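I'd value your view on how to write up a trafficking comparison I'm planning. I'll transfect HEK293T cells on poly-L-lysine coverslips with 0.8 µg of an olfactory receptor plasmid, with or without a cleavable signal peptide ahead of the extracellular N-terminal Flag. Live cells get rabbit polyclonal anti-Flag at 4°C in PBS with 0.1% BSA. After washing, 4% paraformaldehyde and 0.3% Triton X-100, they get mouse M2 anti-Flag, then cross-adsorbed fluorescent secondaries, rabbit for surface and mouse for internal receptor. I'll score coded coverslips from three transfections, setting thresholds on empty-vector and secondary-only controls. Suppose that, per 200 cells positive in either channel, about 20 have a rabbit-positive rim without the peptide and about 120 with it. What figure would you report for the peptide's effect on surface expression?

The first thing I notice is that both antibodies recognise the same tag. If the rabbit antibody leaves some surface Flag unoccupied, M2 can bind it after fixation, so the mouse channel may include surface receptor as well as internal receptor. Would that move your number?

Your numerator is cells with a rabbit-positive rim. The rabbit antibody meets live cells in the cold, when intact membranes keep it out and endocytosis is largely stopped, and it is washed away before permeabilisation. M2 binding afterwards cannot create that rim, and the cross-adsorbed secondaries keep the channels separate. Your denominator is cells positive in either channel, so a cell with a rabbit rim counts once whether or not M2 also stains its surface. A cell with only internal receptor still counts through M2. The overlap would matter for a surface-to-internal intensity ratio, but it leaves your counts alone.

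So I would take the numbers as they stand. Without the peptide, 20 of 200 is 10%, and with it, 120 of 200 is 60%. That is a sixfold increase, or 50 percentage points, in the proportion of receptor-expressing cells with detectable surface receptor. Counting only expressing cells also largely takes care of differences in transfection efficiency, while your coding and control-based thresholds keep the scoring even between constructs.

I would calculate the percentage separately for each transfection and plot the three paired results with their mean and spread, using n = 3 for any statistics. For the text, I would write: "The signal peptide increased the proportion of Flag-positive cells with detectable surface receptor from approximately 10% to 60%, a sixfold increase across three independent transfections." That wording makes it clear that the sixfold figure describes how many cells display the receptor, which is what you scored.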